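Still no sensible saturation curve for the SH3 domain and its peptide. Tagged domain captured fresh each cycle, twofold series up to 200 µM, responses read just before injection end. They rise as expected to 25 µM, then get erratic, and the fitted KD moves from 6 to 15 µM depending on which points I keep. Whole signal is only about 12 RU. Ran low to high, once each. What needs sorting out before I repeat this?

Sort out the samples above 25 µM first. Buffer mismatch or peptide aggregation is likeliest, and either can swamp 12 RU.

1. Inspect the raw reference channel. Large square steps suggest mismatch, so match any DMSO and check the top sample's pH for residual TFA.

2. Creeping or ragged signals suggest sticking or aggregation. Spin the peptide and include 0.05% Tween 20.

3. Check whether capture fell in later cycles, and normalize responses to each capture level.

Repeat from about 0.2 to 100 µM in shuffled duplicates to separate concentration from run order, with three startup cycles and interspersed blanks for double referencing. Capture two to three times more domain if possible.

If the top still misbehaves, stop at 25 µM and report an approximate KD, or confirm it by ITC.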